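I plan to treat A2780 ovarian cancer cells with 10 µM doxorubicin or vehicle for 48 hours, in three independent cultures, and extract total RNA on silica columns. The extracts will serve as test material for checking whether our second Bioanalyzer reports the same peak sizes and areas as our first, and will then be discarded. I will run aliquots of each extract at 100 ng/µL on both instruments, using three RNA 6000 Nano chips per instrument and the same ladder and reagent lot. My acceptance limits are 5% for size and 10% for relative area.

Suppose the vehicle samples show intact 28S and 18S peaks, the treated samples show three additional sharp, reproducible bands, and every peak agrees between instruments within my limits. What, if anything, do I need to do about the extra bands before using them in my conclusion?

Three sharp bands after 48 hours in 10 µM doxorubicin would most likely be rRNA cleavage products from dying cells. Handling damage would tend to give a smear and ought to affect the vehicle extracts too. That explanation is only an expectation, but my conclusion concerns whether two instruments report the same thing from the same extract, and each treated sample is being compared with itself.

Could the bands nevertheless make that comparison unfair? If the RNA were still degrading between runs, one instrument would receive different material, but I would then expect the relative areas to diverge, and they agree. Doxorubicin is fluorescent and binds nucleic acids, so carryover is conceivable. The columns should remove most of it, however, and any remainder would be present in both aliquots. The same goes for residual DNA or a stable folded form of rRNA. Any of these might change what I called a band without undermining the finding that both machines measure it alike.

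An electrical spike or a chip defect would matter more, since it would not be a real sample peak. But neither should recur at the same positions in three independent cultures, on both instruments, and only in treated samples. Contaminated reagents should have affected the vehicle wells as well. With loading concentration, ladder and reagent lot shared, and three chips run on each machine, I can see no plausible way for the setup to be cancelling out a real disagreement.

If anything, the bands improve the test. Intact RNA offers two dominant peaks, whereas these extracts give me five at which to compare sizing and integration. They might upset the RNA integrity number, but that is not one of my acceptance criteria. Nor does any later experiment depend on the quality of this RNA, since it is going in the bin.

I am confident that I need do nothing further about them. I will include them as three additional peaks, listed by apparent size, and conclude that the second Bioanalyzer agrees with the first within 5% for size and 10% for relative area on these samples under the Nano assay conditions tested.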